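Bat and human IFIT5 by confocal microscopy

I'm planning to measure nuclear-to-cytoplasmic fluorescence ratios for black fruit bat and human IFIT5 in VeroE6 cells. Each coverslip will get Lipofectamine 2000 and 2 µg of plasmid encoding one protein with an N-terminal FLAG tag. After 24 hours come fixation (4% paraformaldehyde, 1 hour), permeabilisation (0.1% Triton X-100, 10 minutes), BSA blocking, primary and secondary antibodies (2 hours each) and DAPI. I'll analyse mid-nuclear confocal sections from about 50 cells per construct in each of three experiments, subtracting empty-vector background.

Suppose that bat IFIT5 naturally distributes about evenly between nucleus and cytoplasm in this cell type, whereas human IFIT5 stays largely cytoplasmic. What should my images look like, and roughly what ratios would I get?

This staining method relies on the protein being fixed where it sits, on the tag leaving its trafficking alone, and on antibodies reaching both compartments. IFIT5 is a soluble RNA-binding protein of about 56 kDa in a flat cultured cell, which is just the kind of material the method suits. Its bat origin makes no difference to detection, since both constructs present the same epitope.

The tag could in principle shift the distribution by masking a targeting signal or disturbing a binding partner. However, FLAG adds only about 1 kDa, is acidic and contains no classical nuclear localisation signal. IFIT5 also has no cleaved N-terminal targeting peptide for it to obstruct. To erase your contrast, it would have to shift one protein's partitioning roughly threefold, and nothing here makes that likely.

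Antibody access is the other reasonable concern, because an hour of fixation could make nuclear epitopes harder to reach. But Triton permeabilises the nuclear envelope, and two-hour incubations are ample for a monolayer. You would need to lose well over half the nuclear signal selectively for the bat protein to resemble the human one, whereas a modest reduction is the most I would expect.

Your images should therefore reflect the distributions you describe. Cells expressing bat IFIT5 should show diffuse staining across both cytoplasm and the DAPI-positive area, probably with darker nucleoli, giving a ratio of mean intensities near 1, roughly 0.8 to 1.2. Cells expressing human IFIT5 should show bright cytoplasm around a dim nucleus, with a ratio of roughly 0.2 to 0.5. That will stay above zero because of a small nuclear pool and some light from cytoplasm above and below the section. Brightness will vary considerably between transfected cells, but the two constructs should separate clearly.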